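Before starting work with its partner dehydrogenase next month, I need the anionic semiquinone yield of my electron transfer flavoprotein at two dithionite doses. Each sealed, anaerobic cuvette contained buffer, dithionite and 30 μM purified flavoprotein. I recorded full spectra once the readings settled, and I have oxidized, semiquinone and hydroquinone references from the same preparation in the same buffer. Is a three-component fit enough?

Yes, go ahead with the fit. Free-protein references can undercount semiquinone when a bound partner lowers its absorbance, but your cuvettes contain no partner, so your references describe the species present.

Subtract the blank and fit each spectrum as a nonnegative sum of the three references, staying above about 360 nm to limit interference from dithionite. Confirm that the residuals are featureless and that the concentrations total 30 μM after correcting for dilution. The yield at each dose is the fitted semiquinone concentration divided by total flavin.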